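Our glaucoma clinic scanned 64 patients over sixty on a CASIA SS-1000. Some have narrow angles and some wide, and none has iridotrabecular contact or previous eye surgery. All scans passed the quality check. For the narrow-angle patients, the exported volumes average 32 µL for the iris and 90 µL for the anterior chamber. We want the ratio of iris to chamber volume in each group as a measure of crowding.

Follow each half of the ratio back to its outline. The numerator tends to lose tissue, because pigment conceals the iris root and the pupil border is hard to separate from the lens. The denominator gains a little, because the software pushes the angle recess back onto the ciliary body.

Hence the corrected ratio is approximately (iris + 3.5 µL)/(0.99 × chamber). Your apparent 32/90, or 0.36, becomes 35.5/89.1, or 0.40, almost entirely through the iris. This is a provisional estimate from limited evidence, so also try additions from 0 to 8 µL.

For individual values, repair all slices in both groups, since wide angles are affected too. Most importantly, take the root to its junction with the ciliary body. Include the whole pupil border and posterior pigment layer, return the recess to its apex, and fix the lens line. After another grader checks, calculate V ≈ (π/N) Σ(A × r) across both halves of your N evenly spaced slices, with A the area and r its centroid's distance from the axis. Revisit any eye whose iris shrinks.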